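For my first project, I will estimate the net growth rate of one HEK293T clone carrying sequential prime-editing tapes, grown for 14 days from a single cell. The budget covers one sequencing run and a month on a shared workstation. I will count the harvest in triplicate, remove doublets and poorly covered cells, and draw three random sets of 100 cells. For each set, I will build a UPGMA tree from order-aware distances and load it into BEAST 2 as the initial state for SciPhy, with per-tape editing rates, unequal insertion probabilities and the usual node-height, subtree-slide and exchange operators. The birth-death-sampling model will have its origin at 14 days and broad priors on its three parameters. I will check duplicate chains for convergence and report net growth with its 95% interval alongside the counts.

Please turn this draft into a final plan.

Your broad priors look like a weak point, because birth, death and sampling cannot all be recovered separately from a tree. Net growth, however, is one of the combinations the tree does identify. Expect the individual parameters to wander, and accept that leaving sampling free keeps the harvest count as an independent comparison.

The tapes have finitely many sites, so fast editing could fill them before day 14. SciPhy models that limit, and with only 100 cells drawn from many thousands, most branching will lie early, when sites are still free. I would expect late saturation mainly to cost precision, although your estimate will lean towards early growth.

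The more immediate risk is the starting tree. UPGMA heights come out in your distance units, while BEAST will read them as days. A root older than 14 is impossible under your fixed origin, so the run would not initialize. A much shallower tree would start but could take a long time to stretch out with operators that mostly make local moves. Identical cells can also create zero-length branches. I cannot tell which you will meet without seeing the distances, but duplicate chains sharing a poor start could agree misleadingly, and six chains must fit into one month on a shared machine.

Keep the culture, filtering, three subsets and model as drafted. Before loading each tree, rescale it so that its root lies inside the origin, at about 13 days for one chain and 10 for its duplicate, giving any zero-length branches a small positive length. Then use the first day to run one pair, confirming a finite starting posterior and projecting the time needed for an effective sample size of 200 for net growth. Schedule the rest from that figure, and report each subset's interval beside the natural logarithm of the harvest count divided by 14.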